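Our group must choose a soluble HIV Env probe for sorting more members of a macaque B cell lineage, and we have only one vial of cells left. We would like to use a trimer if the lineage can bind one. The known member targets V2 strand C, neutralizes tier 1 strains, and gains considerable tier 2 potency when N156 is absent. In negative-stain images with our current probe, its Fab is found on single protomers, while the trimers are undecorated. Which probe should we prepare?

Prepare an otherwise stabilized trimer carrying N156Q, with N160 retained, and establish that the Fab binds it intact before thawing the cells. This choice follows from how the images arise.

A bound class appears only when enough particles expose the epitope. A free protomer has no neighbors to obstruct V2, whereas each protomer in a closed trimer has two. A Fab aimed at an obstructed surface will thus decorate protomers and skip trimers, even if it never breaks one. Reading the images as destruction would wrongly rule out all trimer probes, while keeping the present probe could miss the lineage.

Occluded-open Env offers a way through, because its protomers rotate outward without separating and V1V2 stays over V3. Since the N156 glycan supports the closed apex, deleting it should make this state easier to reach. The neutralization gain suggests that this antibody benefits.

Each link in that argument needs a check. The geometry predicts that a reconstruction of the Fab-bound protomers will clash with neighbors in a closed model but fit an occluded-open one, so superimpose it on both.

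The argument also assumes a sound trimer, yet some N156 mutants are more often non-native and bind PGT145 badly. Measure that binding before relying on PGT145 purification, substitute 2G12 if necessary and if it binds, then run size exclusion and inspect the trimers by EM.

Only then mix 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix in 0.08% glutaraldehyde for five minutes, quench with Tris, concentrate and stain. Compare the map against both models, requiring the epitope and angle seen on the protomer. Image parent plus Fab for the glycan's contribution and mutant alone for unprompted opening.

Intact complexes make the mutant a reasonable probe candidate, though they do not guarantee sorting performance. The structural evidence is narrow, so if none appear, qualify another Env background in the same way.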